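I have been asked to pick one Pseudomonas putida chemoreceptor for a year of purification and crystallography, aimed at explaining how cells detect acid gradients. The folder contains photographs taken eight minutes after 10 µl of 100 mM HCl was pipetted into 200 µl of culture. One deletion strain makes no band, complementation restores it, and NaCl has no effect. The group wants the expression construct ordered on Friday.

I should hold the order until I have filmed these strains escaping a local acid source. That dose mixes to 4.8 mM, potentially acidifying the whole culture, so the bandless mutant might still sense gradients perfectly well. Neither complementation nor salt separates those possibilities.

I will microinject 25–100 mM HCl at about 0.4 picoliters per minute into 270 µl, keeping bulk pH steady, and count nearby swimmers over the first 10–30 seconds. I will include combined deletions, since redundant receptors can cover for each other. Receptors whose removal abolishes escape become my candidates.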